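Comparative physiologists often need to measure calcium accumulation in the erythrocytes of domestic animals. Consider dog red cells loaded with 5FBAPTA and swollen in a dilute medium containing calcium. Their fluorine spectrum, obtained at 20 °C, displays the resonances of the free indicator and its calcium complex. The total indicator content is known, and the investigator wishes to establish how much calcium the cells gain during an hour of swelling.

Hemoglobin-rich cells may conceal part of the answer. In human erythrocytes, an apparent protein–indicator–calcium complex is invisible at 20 °C, so two-peak integration omits perhaps a third of the chelated calcium. That share is tentative and must be measured afresh for dogs. Rinse the cells in calcium-free saline, lyse them, and obtain relaxed spectra at 37 °C. Add any broad area near 7.3 ppm to the bound area, divide by the sum of all three areas, and multiply by total indicator. Subtract the value before swelling. Cooling the same lysate shows how much escapes detection.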